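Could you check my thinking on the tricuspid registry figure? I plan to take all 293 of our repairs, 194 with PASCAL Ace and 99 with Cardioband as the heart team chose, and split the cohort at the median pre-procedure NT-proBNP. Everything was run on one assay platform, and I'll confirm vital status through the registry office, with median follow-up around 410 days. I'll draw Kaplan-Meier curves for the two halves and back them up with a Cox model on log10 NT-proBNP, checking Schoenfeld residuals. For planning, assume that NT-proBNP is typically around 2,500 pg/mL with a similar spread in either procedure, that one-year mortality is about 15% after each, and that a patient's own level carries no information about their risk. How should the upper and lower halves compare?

Pooling two procedures chosen by a heart team could create an association if one device group had both higher NT-proBNP and higher mortality. The upper half would then be enriched for the riskier procedure, and the marker would appear prognostic simply by identifying it. That requires the groups to differ in both respects. Under the planning assumptions they differ in neither, so each half should contain about two-thirds PASCAL Ace and one-third Cardioband patients, with the same expected mortality. An association confined to one device is also excluded by the assumption that a patient's level carries no information about risk. Stratifying the Cox model by device is reasonable for the real data, but should change almost nothing here.

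Chance separation is the more relevant concern when reading the figure. Each half will contain 146 or 147 patients and roughly 22 deaths by one year, if follow-up to that point is nearly complete. The standard error of the mortality difference is then roughly four percentage points, so a result such as 13% versus 17% would be unremarkable. The curves may separate more beyond the median follow-up of 410 days as the numbers at risk shrink. This is sampling noise and favours neither half.

The upper and lower halves, divided at about 2,500 pg/mL, should therefore have essentially overlapping Kaplan-Meier curves, both near 85% survival at one year. The hazard ratio between them should be near 1, with a rough 95% interval of 0.55 to 1.8 if the estimate lands there. The Cox hazard ratio per tenfold increase in NT-proBNP should also be near 1, with no systematic trend in the Schoenfeld residuals. The plan is sound as it stands, although a null result in the real registry would not exclude a modest prognostic effect.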